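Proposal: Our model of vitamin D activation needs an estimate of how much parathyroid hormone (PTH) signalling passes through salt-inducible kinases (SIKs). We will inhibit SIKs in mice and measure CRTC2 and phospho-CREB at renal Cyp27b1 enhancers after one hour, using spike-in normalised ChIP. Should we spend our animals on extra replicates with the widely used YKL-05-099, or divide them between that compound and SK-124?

Review: Uneven chromatin recovery is the obvious concern, but your spike-in addresses it. I am more troubled by equating one drug's effect with one branch's share. Any second process that the drug sets off enters the estimate, however many replicates you run. Fucoidan, used to block particle uptake receptors on macrophages, can also increase uptake of bare particles for unknown reasons, making the receptors look unimportant.

Your error would run the other way. These mice can secrete more PTH, stimulating the whole pathway, and your model would give the SIK branch too much weight.

Divide the animals. YKL-05-099 can increase circulating PTH, and its large phospho-CREB response is probably secondary to that. SK-124 is chemically unrelated and can recruit CRTC2 without increasing either. Not every group sees PTH rise with SIK inhibitors, so measure it, along with the suppressor FGF23, against matched vehicles at 0.5, 1, 3, 6 and 24 hours. Base your estimate on a compound that demonstrably recruits CRTC2 and leaves PTH unchanged in your mice.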